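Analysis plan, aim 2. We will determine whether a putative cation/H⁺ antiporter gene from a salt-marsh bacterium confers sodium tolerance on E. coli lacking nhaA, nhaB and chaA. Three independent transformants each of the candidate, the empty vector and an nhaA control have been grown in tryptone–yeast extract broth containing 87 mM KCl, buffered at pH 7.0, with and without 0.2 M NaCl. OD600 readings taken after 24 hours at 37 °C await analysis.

The selective stress here is sodium at neutral pH, so the KCl can stay. Added potassium causes trouble when K⁺/H⁺ antiport is scored by rescue from alkali. It lets the empty-vector strain grow at pH 8.0, and moving to pH 8.5 can suppress true positives. That test is best run at pH 8.0 without added KCl. Our cultures face no alkaline challenge, and potassium broth is the ordinary base medium for this sodium-sensitive host.

We will therefore analyse the existing readings in the standard way. After subtracting the medium blanks, we will check that every strain grew without NaCl, and that with NaCl the nhaA control grew while the empty vector was inhibited. We will then compare the candidate with the empty vector in NaCl, treating each transformant as one replicate and reporting individual values alongside the mean.

Consistently greater growth will be reported as sodium tolerance, compatible with Na⁺/H⁺ antiport. We will draw no conclusion about potassium transport from these cultures.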